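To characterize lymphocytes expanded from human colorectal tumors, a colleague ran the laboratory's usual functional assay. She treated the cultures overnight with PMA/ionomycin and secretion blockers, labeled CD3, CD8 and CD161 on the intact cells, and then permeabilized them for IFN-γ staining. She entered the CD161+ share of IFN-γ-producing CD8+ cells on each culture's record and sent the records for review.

These entries are probably underestimates. Surface CD161 falls under PMA/ionomycin, apparently because it is taken into the cell, beyond the reach of her antibody. She should repeat the assay with CD161 clone DX12 added alongside anti-IFN-γ, for 30 minutes at 4°C, after Foxp3-buffer fixation, permeabilization and Fc blocking. This clone can still detect its target after that treatment. The records should specify combined surface and intracellular CD161. Because recovery in tumor-derived cultures is uncertain, she should try both staining orders on stimulated and unstimulated aliquots, expecting the unstimulated pair to roughly agree.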